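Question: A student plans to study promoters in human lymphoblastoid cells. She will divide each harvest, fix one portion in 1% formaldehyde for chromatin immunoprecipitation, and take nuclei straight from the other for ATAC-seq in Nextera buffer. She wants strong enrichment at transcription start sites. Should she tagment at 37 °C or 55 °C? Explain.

Model answer: A standard setting is being weighed for a study that includes chemically treated material. Defaults can undersell a sample when its preparation has moved its working range away from that of the original. This happens with formaldehyde-fixed nuclei, in which 55 °C gives about 1.5 times the enrichment obtained at 37 °C, at the price of more mitochondrial reads and slightly less enhancer coverage.

However, that benefit requires the tagmented nuclei themselves to be fixed. Her formaldehyde goes only into the immunoprecipitation portion, so the ATAC-seq nuclei are native, exactly the material for which the usual protocol was designed. In native nuclei, heating to 55 °C reduces enrichment by roughly a quarter. She should therefore tagment at 37 °C for the usual 30 minutes and purify the DNA as normal.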